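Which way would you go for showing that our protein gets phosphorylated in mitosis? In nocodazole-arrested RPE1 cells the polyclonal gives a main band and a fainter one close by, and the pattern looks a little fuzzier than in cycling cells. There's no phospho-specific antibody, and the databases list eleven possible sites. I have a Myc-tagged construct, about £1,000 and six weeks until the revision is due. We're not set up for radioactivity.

I'd use a Phos-tag gel with a lambda phosphatase control. It needs no knowledge of the sites, works on endogenous protein and should fit your budget.

Compare cycling cells with a mitotic shake-off after 12 to 16 hours in 100 ng/ml nocodazole. Lyse without EDTA and split the mitotic sample into untreated, phosphatase, and phosphatase plus vanadate and fluoride. About 400 units with 1 mM MnCl2 for 30 minutes at 30°C is usual. Keep inhibitors in the untreated and cycling samples. A mitotic shift that collapses only with active enzyme is your evidence.

Start with 25 µM Phos-tag and 50 µM MnCl2 in a 6 to 8% gel, with an ordinary gel alongside. Wash three times for ten minutes in transfer buffer with 10 mM EDTA, then once without, or transfer will be poor. Prestained ladders distort neighbouring lanes, so leave them off.

Confirm by siRNA that each band is yours, since even the main one could be a cross-reaction. Repeating with the Myc construct gives independent evidence of the shift, but the tag alters migration, so don't identify endogenous bands by lining them up with it. Adding mitotic cells collected after RO-3306 washout shows that the shift doesn't depend on nocodazole.

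If nothing resolves by week three, immunoprecipitate the Myc protein and blot with MPM-2, provided your candidates include Ser/Thr-Pro sites. Mass spectrometry is better if the reviewer wants residues named, but get a quote now. I wouldn't start mutating eleven sites.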